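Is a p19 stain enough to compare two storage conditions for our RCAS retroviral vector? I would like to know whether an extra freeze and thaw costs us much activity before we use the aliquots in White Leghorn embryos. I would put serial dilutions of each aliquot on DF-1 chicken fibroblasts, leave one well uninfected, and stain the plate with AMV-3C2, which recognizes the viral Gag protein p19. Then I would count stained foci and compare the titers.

Best answer: Yes, that stain is suitable for your comparison. Gag becomes a misleading marker in the heads of White Leghorn embryos from some certified specific pathogen free flocks, where uninjected tissue stains for both p19 and p27. People who count Gag-positive cells in embryos, or in cultures made from embryos, therefore need to screen their flock first.

Your counts will come from DF-1 cells, an established line that lacks this background. The later use of the aliquots in eggs has no bearing on what stains in this plate, and you already have the uninfected well that should accompany the assay.

Fix and stain all wells together, and choose dilutions that give clearly separated foci. Divide the number of foci by the volume of inoculum in milliliters, then multiply by the dilution factor, to get infectious units per milliliter. The titer of the refrozen aliquot divided by that of the other gives the fraction of activity retained. Run the plate as you have described it, and choose your storage condition from those titers.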